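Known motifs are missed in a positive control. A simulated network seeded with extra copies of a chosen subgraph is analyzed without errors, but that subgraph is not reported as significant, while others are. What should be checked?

Check first whether the null model has absorbed the planted signal. Seeding changes degrees and reciprocal edges, so randomizations that preserve them can contain just as many copies, especially if the copies share hubs.

The quickest diagnostic is to compare the target's count before and after seeding with the null mean and standard deviation.

- If the count and null mean both rise, the null is absorbing it. Plant copies on separate nodes using degree-preserving swaps.
- If the count barely rises, background edges have probably turned the copies into denser classes, since most tools count induced subgraphs. Remove extra edges within each planted set. This would also explain the other hits.
- If another class rises by about the number planted, check motif IDs and edge direction. Running the counter on a single isolated copy exposes mismatched labels or a transposed matrix.
- If the count is far above the null but unreported, inspect frequency and uniqueness filters and the number of randomizations. With 100, the smallest p-value is about 0.01, which fails Bonferroni correction across 13 triads. Use at least 1,000. Also check whether the tool tests concentration, the target's share of all connected subgraphs of that size. Randomization changes that total too, which can hide an excess, so retest on raw counts.
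- If the excess is under two or three standard deviations, plant more copies.

If it remains unclear, repeat the randomization with four different random seeds. Successive edge-switched networks can be so correlated that even long runs disagree, in which case increase the swaps before and between samples. Then plant increasing numbers of disjoint copies in a sparse random graph, starting from zero. Some additional hits after seeding are expected because subgraph counts are interdependent, but consistent hits without seeding indicate a mismatched or faulty null.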